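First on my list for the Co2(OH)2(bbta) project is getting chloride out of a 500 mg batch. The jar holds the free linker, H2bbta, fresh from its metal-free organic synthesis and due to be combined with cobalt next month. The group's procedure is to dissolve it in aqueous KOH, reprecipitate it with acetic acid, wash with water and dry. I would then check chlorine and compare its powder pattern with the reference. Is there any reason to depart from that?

Seeing KOH, chloride and bbta on one page makes me think of the framework exchange. When Co2Cl2(bbta) is treated with aqueous KOH, significant Co(OH)2 can end up mixed with the product. The diffraction record behind that is thin, and labs report varying results, which is why that step calls for ammonia soaks and a look at one's own powder pattern.

But what is actually in my jar? It is the organic linker, and it has never met cobalt. One explanation for the impurity has strong base removing cobalt bound to the linker, and the other has it precipitating cobalt left over from synthesis or released from defects. I don't need to choose between them, because each needs cobalt and I have none. Here the KOH simply deprotonates the linker so that it dissolves. The acid brings it back out, and the chloride stays in the water.

I'll follow the group's KOH procedure unchanged, run the usual chlorine analysis and pattern comparison, and bottle the linker for next month's synthesis.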